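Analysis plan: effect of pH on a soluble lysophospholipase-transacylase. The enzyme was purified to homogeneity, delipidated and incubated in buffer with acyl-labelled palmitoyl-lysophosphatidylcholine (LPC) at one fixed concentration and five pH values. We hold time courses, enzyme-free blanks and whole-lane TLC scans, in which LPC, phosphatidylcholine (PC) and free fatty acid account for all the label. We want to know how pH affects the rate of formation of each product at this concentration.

We will convert counts to amounts using the stock specific activity as supplied.

That conversion would be misleading with microsomes, which carry unlabelled LPC. In that setting the native pool must be measured, both to correct for dilution and to choose a matching dose, because flooding the membranes can push the products towards fatty acid. Our enzyme is pure and delipidated. The stock is the only source of LPC, leaving no pool to match or correct for. Membranes can also pass new PC on to diacylglycerol, but our scans leave no such label to include.

For each tube, we will subtract the blank at the same pH. Fatty acid formed will be its counts divided by stock counts per nmol. PC formed will be its counts divided by twice that value, because each PC takes its chains from two LPC molecules. Rates will come from the linear part of each time course.

We will plot both rates against pH, with replicate variation, and report them as properties of the isolated enzyme at the stated substrate concentration.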